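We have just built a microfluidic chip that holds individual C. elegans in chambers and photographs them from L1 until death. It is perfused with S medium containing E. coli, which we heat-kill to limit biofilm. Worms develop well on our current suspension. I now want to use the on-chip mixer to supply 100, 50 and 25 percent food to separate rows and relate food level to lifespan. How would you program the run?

Most people would switch on the mixer at loading and expect the leaner rows to mature a little later. With heated food, those rows may never mature. A suspension that gives normal adults can cause dauer arrest when diluted just twofold, far short of the roughly thirtyfold dilution that live bacteria may allow. Your software could then log motionless dauers as dead, or persistent ones as exceptionally long-lived.

Program two phases instead.

1. Lock down the food's heating temperature, heating time and storage. Keep one worm per chamber and the flow rate you have already validated.
2. In the first phase, bypass the mixer and give every row the current, undiluted suspension.
3. Review the images to establish that worms in every row are young adults. Make this the condition for switching, since the whole comparison depends on it.
4. In the second phase, flush the chambers, start the three food levels, and begin the survival clock.

If your question demands low food during development, do a week-long trial on the chip beforehand. Supply L1s with the intended batch at 200, 100, 75, 50 and 25 percent, and run matching live suspensions on a spare chip to isolate the effect of heating. Log the percentage of adults each day. Recover some of any dark, slender, non-pumping larvae and see whether they survive 1 percent SDS, which identifies dauers.

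Write the long program only around levels at which nearly all animals grow up. Where a row arrests, narrow the gradient, concentrate the stock or use the two-phase run. Keeping just its successful chambers would select unusual worms. Repeat the development check when the food batch changes.

The evidence for the twofold limit is slight, and continuous perfusion may shift it, so rely on what your own chip shows.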